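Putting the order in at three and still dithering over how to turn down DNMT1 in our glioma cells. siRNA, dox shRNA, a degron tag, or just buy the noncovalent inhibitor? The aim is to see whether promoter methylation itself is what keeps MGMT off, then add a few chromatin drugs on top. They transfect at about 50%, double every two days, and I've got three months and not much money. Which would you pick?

Buy the noncovalent inhibitor, GSK3685032. It reaches every cell and combines easily with other drugs. siRNA would miss half your cells, while shRNA or a degron would eat into your three months.

Try 0.1, 0.3 and 1 µM alongside DMSO for 8 to 12 days, refreshing every two or three days, since demethylation needs several divisions. Measure MGMT mRNA and promoter methylation, then add your chromatin drugs for the last two or three days, alone and at the lowest effective inhibitor dose. Even the inhibitor can deplete DNMT1 protein, which helps recruit HDACs and EZH2, so those drugs might then wake MGMT without demethylation. Blot for DNMT1 and measure methylation in each arm. Include a washout, because expression and demethylation that persist once DNMT1 recovers strengthen the case that methylation was responsible.

Add a little decitabine to today's order as a cheap cross-check and fallback.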